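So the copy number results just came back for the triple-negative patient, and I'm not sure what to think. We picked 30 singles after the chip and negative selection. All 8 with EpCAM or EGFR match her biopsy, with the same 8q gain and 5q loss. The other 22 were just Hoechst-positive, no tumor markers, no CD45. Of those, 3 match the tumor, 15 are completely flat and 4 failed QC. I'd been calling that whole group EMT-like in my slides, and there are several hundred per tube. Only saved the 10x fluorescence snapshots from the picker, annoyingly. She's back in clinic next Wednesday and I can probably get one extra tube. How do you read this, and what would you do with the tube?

Most of that group probably isn't tumor: 15 of 18 evaluable objects lack her cancer's changes. Three are tumor-derived, but that doesn't establish EMT, so relabel the group "marker-negative, unclassified." I suspect bare nuclei, which lack the surface antigens for depletion or staining, followed by CD45-dim leukocytes or erythroblasts. Even those three could be bare tumor nuclei. Your snapshots can't reliably distinguish these.

I'd process Wednesday's tube promptly and unfixed, adding calcein AM, a membrane dye, fluorescent concanavalin A to label exposed nuclear envelopes, and CD16, CD66b and CD235a in the CD45 channel. Save 40x brightfield and fluorescence images before every pick. Bare nuclei should bind the lectin but lack lineage markers, calcein and a cytoplasmic rim.

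Sequence roughly 15 intact marker-negative cells, 15 bare nuclei and a few marker-positive and leukocyte controls to see where the tumor genomes sit. Fix the leftovers for keratin and vimentin. Rehearse on healthy blood beforehand, which also gives you the background count. Use that run to titrate the lectin on intact cells and isolated nuclei, since it also binds cell surfaces.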